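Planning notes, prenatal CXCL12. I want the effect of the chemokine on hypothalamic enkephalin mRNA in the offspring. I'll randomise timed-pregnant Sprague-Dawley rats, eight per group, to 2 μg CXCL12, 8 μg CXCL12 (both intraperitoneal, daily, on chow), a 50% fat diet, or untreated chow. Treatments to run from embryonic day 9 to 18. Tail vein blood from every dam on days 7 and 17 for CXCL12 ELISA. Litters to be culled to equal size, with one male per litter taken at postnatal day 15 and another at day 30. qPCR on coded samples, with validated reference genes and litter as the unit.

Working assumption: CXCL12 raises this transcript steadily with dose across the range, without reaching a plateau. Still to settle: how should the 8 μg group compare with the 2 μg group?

I need to consider whether ten days of restraint and injection could shift offspring enkephalin, since prenatal stress can affect hypothalamic development. It could, but the 2 μg and 8 μg dams share the same injections, diet and bleeds. Provided I match injection volume and vehicle, that stress contributes to both groups alike. To erase or reverse their order, it would have to interact strongly with dose or push the transcript to a ceiling. I have no particular reason to expect the former, and my working assumption excludes a plateau.

Handling matters more when I compare either dose with untreated chow, because those dams receive no injections. That difference would combine CXCL12 with the injection procedure, so I would add a vehicle-injected group to measure the chemokine's effect against zero dose. Its absence does not undermine the comparison between doses.

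On my assumption, offspring of the 8 μg group should have more hypothalamic enkephalin mRNA than those of the 2 μg group, compared at the same age, at day 15 and at day 30 if the effect persists. The increase need not be fourfold, and its size will determine whether eight litters per group resolve it.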